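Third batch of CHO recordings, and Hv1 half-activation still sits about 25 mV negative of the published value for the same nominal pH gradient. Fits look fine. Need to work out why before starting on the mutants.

A consistent offset over three batches most likely reflects different conditions from those behind the published value. First I'll check that it came from the same construct in a cell line, since expressed Hv1 can activate about 30 mV negative of native currents.

If so, the bath is my first suspect. External EGTA or EDTA can move the midpoint tens of millivolts negative in HEK293T cells, possibly by more than zinc removal, though the size in CHO needs checking. Cleaner salts with less trace zinc will also give a more negative midpoint. I'll check both recipes for chelator and compare the same cell with and without 1 mM EGTA, matching pH and free calcium and magnesium.

Next is the real gradient, as 25 mV needs only about 0.6 pH units. Tail reversal is the quickest test, so I'll do that first at the rig. If it is well negative of Nernst, I'll check the junction correction and electrode drift, then remake solutions with 100 mM buffer near its pKa and allow five minutes of dialysis. Reversal near Nernst largely clears both pH and voltage errors.

Then there's the protocol. Longer pulses and warmer baths move the apparent midpoint negative, and proton depletion can create a false plateau that still fits nicely. I'll match duration and temperature, and plot midpoint against current size in my existing data. A correlation means using less DNA.

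If reversal is right and the offset stays stable, I'll start the mutants anyway, reporting shifts against same-day wild type in the same bath and measuring reversal in every cell.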